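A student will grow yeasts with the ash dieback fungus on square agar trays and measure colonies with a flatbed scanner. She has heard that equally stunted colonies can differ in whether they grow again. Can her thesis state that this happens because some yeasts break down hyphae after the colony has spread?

**Can she state that cause?**

She can call it the likely explanation. She can say outright that moderate inhibition does not predict regrowth.

**What should accompany the scans?**

She should transfer equal pathogen plugs to fresh agar and express regrowth after two weeks as a percentage of the untreated control. Transferred yeast or inhibitors might imitate death, so zeros need confirming with washed, yeast-free mycelium.

**Which comparisons does she need?**

One strain can recover where another fails, and even inactive neighbors reduce growth. She should include at least two strains and a non-antagonistic isolate.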